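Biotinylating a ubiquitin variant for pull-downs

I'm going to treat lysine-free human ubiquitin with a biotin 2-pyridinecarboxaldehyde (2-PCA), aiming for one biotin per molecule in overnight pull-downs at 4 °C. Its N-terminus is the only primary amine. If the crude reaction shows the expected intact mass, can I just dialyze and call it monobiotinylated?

Measure it after dialysis before calling it that. The cytochrome CjX183-D also lacks lysine, yet 2-PCAs give it additional labels that dialysis fails to remove. Myoglobin and RNase A lose theirs. Which pattern your variant follows is an open question, and the first would leave you with mixed bait.

Dialyze at 4 °C for 24 hours, then use intact mass spectrometry to tally molecules with zero, one and several biotins. Repeat after another night of cold dialysis to mimic the pull-down. Try other reagents if multiples persist or too little biotin remains. Otherwise, load your beads.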